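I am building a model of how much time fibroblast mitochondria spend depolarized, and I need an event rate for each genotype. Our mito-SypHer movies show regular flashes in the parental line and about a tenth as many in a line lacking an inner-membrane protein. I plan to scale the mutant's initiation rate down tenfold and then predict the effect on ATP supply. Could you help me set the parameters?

Measure that rate before scaling it. Flashes are pH responses to depolarizations, and a knockout can lose the response while depolarizing normally, so your parameter could be tenfold too low. Record TMRM and SypHer concurrently, detect abrupt, reversible drops in TMRM alone, and then score each for a flash with matching onset. Use drops per cell per minute as the initiation rate, and report the fraction that flash separately. Findings differ across labs, so check that about 90% or more of drops flash in your parental cells.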